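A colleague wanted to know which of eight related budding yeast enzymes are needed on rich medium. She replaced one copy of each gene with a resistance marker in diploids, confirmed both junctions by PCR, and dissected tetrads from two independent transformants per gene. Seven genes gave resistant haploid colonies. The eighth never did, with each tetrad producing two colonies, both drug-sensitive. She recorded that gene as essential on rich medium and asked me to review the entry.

A missing mutant is misleading when the mutation may never have been made. If recovering a growing knockout is the only sign that targeting worked, a faulty construct looks exactly like a lethal deletion, however often it is tried. In a family with few essential members, such faults can explain most missing mutants, and those genes must be left undetermined.

Here, however, the deletion was made and confirmed in the diploid, where the second copy kept the cells alive. The construct therefore worked and the locus could be targeted. Meiosis then delivered the deletion to two spores in each tetrad. Their unmarked sisters grew on the same plate, which controls for the dissection and the medium. An unrelated lethal mutation is very unlikely to track with the marker in two independent transformants.

She has observed that cells inheriting a verified deletion cannot form colonies, which is the standard evidence for essentiality in yeast. I approved the entry as written, along with listing the other seven genes as individually dispensable under those conditions.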